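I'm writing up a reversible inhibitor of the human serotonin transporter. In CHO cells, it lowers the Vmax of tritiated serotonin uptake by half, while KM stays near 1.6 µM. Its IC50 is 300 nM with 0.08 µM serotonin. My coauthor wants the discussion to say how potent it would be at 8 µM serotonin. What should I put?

Most people would call it noncompetitive and quote 300 nM again. However, scatter in KM can hide a preference for inward-facing transporters, which become more abundant as serotonin rises. Your IC50 could be nearer 100 nM, although that estimate has sparse support.

Collect full inhibition curves together at 0.08, 1.6 and 8 µM, keeping uptake linear and preincubation unchanged. Divide the first IC50 by the last. If the ratio's confidence interval lies above 1, report an uncompetitive component. Meanwhile, write "apparently noncompetitive, possibly severalfold more potent at high serotonin."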